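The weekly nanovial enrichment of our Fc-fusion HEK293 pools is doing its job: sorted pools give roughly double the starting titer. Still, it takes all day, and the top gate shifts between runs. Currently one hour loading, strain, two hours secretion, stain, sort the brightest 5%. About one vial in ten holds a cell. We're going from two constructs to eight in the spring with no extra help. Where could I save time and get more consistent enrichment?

I would keep the assay, run the constructs in parallel and standardize the gate. A twofold gain is worth preserving, so test changes on your current two constructs before spring.

1. Gate on live, occupied vials before taking the top fraction. At 10% occupancy, the brightest 5% of all vials could be half your cells, and loading differences would change your stringency. A viability dye such as calcein AM helps. Start with the top 10% of occupied vials, or keep 5% if you already gate this way.

2. Compare 30, 60 and 120 minutes of secretion. Use the shortest that separates well, which may also reduce saturation.

3. Prepare one large lot of coated vials, check how long it stores, and fix cell density, stain concentration and timing.

4. Include a reference pool from a frozen bank and calibration beads. Some drift in brightness is harmless if the percentile gate and resulting titers hold steady.

5. Process two batches of four with a multichannel pipette, keeping finished samples cold. Sort to a fixed recovery, such as several thousand occupied vials.

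6. Check whether weekly sorting is necessary. Follow an unsorted split for a month, then re-sort only when titer falls. This could be your biggest saving.

If sorter time still limits you, raise occupancy toward 20%, checking doublets by microscope.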